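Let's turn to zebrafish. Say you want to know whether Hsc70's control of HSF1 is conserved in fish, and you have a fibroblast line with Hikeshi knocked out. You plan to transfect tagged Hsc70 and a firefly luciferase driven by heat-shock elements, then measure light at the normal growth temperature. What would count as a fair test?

Include Hsc70 with a nuclear localization signal. In unstressed HeLa cells missing this import carrier, nuclear-targeted EGFP-Hsc70 strongly dims the reporter, while untargeted protein brightens it. Fish cells could behave similarly, so first titrate untargeted Hsc70 and control vector, at equal total DNA, against heat-shock and constitutive versions of your luciferase, itself an HSP70 client.

If the heat-shock signal falls relative to the constitutive one, ordinary overexpression will do. If both climb together, try normalizing. Otherwise, rely on the nuclear construct. Claim repression only once endogenous HSF1 target transcripts drop too.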